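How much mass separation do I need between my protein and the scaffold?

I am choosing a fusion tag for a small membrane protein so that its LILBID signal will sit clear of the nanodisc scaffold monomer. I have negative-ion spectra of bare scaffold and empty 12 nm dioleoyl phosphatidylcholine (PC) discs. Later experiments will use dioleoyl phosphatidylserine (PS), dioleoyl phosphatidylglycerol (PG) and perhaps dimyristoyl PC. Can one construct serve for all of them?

Probably, yes. The space you need depends on the lipid left on the scaffold, and all four should leave similar numbers. You might be inclined to budget extra for PS and PG, but their charge and hydrogen bonding do not raise retention above dioleoyl PC. Don't budget many fewer for dimyristoyl PC either. It is lighter, but its count stays high.

Working in daltons with full widths at half maximum, get N by subtracting the bare width from your PC monomer width and dividing by 786. Predict each new width as bare width + N × new lipid mass. Expect very roughly 15 kDa of broadening with dioleoyl lipids.

That gives spread only. Read the position from your measured centroid, and place the construct beyond the envelope's tail, avoiding scaffold dimers and allowing for its own adducts.

If space is tight, dimyristoyl PG nearly halves the count, and a smaller scaffold trims it further. Check that the tagged protein works in that lipid. These expectations come from empty discs on a single instrument, so run homogeneous blanks at your usual laser energy before cloning.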